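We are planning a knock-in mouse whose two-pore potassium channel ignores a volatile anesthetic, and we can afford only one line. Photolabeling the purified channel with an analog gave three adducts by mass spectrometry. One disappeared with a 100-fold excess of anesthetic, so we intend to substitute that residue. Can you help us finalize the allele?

Real anesthetic sites can remain photolabeled despite a 100-fold excess of drug, although nobody knows how often. Your other two adducts are therefore unresolved, and your mouse might remain sensitive. Before committing, titrate the probe. Prioritize the protected site, but retain either of the others if it labels at low concentration, plateaus and has structural or functional support. Dock both compounds, since each pocket may sit one or two helical turns from its adduct. Test lining mutations in cells, singly and combined, and choose an allele that removes the drug response while preserving baseline currents.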